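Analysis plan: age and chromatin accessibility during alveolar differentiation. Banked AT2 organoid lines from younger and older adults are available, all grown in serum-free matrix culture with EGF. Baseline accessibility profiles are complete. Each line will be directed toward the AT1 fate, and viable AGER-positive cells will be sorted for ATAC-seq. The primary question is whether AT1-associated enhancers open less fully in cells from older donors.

Induction. Following roughly ten days of growth, cultures will receive a LATS inhibitor for seven days with CHIR99021, growth factors and routine inhibitors all retained. We will avoid the conventional withdrawal medium. It is dispensable for AGER expression and can produce dense, sickly organoids that resist intact dissociation. Unequal survival between lines could then be mistaken for an age effect.

Pilot. Spare domes will be used to titrate TRULI around 10 µM and to set digestion time. The deciding measure will be viable AGER-positive singlets per dome. This check is necessary because the health benefit has not been quantified and the supporting experience used heregulin-1 in place of EGF.

Harvest. Domes will be digested in TrypLE at 37°C, with trituration and microscopy at four-minute intervals, allowing up to thirty minutes. Suspensions will be quenched in 10 mL of cold wash medium and spun at 400 × g for five minutes.

Interpretation. Sorted fractions will be checked against intact organoids stained for AGER and SFTPC to detect cell or epitope loss. Since cultures will be mixed and incompletely differentiated, conclusions will concern the AT2-to-AT1 transition.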